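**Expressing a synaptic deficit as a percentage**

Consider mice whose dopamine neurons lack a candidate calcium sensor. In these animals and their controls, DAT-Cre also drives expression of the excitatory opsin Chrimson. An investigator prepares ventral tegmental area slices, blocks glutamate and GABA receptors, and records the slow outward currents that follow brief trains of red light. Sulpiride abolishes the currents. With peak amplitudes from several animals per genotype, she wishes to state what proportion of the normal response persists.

The choice of analysis depends on which cells the stimulus excites. Current passed through an extracellular electrode also fires nearby noradrenergic fibers, whose transmitter reaches the same D2 receptors. Because these fibers escape the deletion, they can supply much of a small mutant response. In that setting, genotypes are compared while UK14,304 inhibits the fibers, and idazoxan is used afterward to demonstrate reversibility.

In the present example, only dopamine neurons carry the light-gated channel. Noradrenergic fibers are left unstimulated, and the ordinary ratio is the correct measure.

First obtain one mean amplitude per animal, and then average those values within each genotype. The percentage remaining is 100 times the mutant average divided by the control average. Estimate its uncertainty by resampling whole animals.

As usual, verify that light drives firing equally well in both groups and that applied dopamine produces similar currents per unit capacitance. A surviving response does not establish that release can proceed without the sensor, because some of the protein may persist.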